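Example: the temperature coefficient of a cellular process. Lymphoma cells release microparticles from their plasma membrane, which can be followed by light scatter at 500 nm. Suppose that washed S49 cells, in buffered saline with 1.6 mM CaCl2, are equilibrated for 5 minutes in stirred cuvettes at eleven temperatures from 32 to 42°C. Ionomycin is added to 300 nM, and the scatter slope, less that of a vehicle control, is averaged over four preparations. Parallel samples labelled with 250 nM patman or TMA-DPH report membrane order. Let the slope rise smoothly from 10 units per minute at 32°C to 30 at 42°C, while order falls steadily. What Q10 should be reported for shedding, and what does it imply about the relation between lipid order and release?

The Q10 is 3, and shedding is faster when lipid order is lower. Because the interval is exactly 10°C, Q10 is simply the ratio of the rates, 30/10, corresponding to an apparent activation energy of roughly 88 kJ/mol.

Could warming merely make ionomycin a stronger stimulus? That would require calcium entry to limit the rate. With 300 nM ionophore, washed cells and a roughly ten-thousandfold inward gradient, calcium should rise within seconds at all these temperatures, whereas shedding takes minutes. Somewhat faster entry would mainly shorten the lag and is unlikely to explain a tripled slope.

The smooth rise in rate, alongside the steady fall in order, gives no sign of a threshold and is consistent with looser lipid packing favoring release. The relation is a correlation, since temperature drives both measurements and a Q10 of 2 to 3 is also ordinary for enzymatic processes. Report a Q10 of 3 for ionomycin-induced shedding over 32–42°C, with rate inversely related to membrane order.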